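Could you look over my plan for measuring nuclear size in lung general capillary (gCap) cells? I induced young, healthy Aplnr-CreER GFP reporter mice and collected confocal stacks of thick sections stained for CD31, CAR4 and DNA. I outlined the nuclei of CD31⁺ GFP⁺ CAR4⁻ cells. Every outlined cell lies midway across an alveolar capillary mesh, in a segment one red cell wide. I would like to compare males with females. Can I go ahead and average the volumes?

People usually take CD31⁺ GFP⁺ cells to be gCap cells, which overlooks the few percent of labeled cells in arteries and veins. That causes trouble when whole lung is dissociated and pooled, because each cell's location is lost. Your cells were all measured within the capillary mesh, so those vessels contribute nothing to the average. Go ahead as planned, with no further markers. Apply the same outlining rules throughout, calculate a mean nuclear volume for each mouse, and compare the sexes with mice as your replicates.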